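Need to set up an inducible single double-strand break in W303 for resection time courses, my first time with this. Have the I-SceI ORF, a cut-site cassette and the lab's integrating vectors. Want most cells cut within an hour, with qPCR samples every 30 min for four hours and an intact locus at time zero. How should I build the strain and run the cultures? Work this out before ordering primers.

I would use GAL-HO for this. HO typically cuts about 90% of sites within an hour, whereas I-SceI in yeast often takes several hours, which smears resection kinetics. Ask a resection lab for a W303 strain with integrated GAL-HO and HML and HMR deleted, so the break at MAT has no repair donor. Check that it is RAD5, since the original W303 carries rad5-535.

To build your own, delete both donors and integrate a single copy of GAL-HO, keeping everything on glucose. For a break elsewhere, insert an HO site in unique sequence and make MAT uncuttable with MATa-inc, checking that it cannot serve as a donor. If you must use I-SceI, integrate a nuclear-targeted version under GAL1 and measure its cutting speed before committing. Either way, sequence the site and test three clones.

Check that your vector carries full-length GAL1. The shortened GALL promoter is much weaker when induced yet can leak more in raffinose, probably because it lacks the paired Gal4 sites needed for full Gal80 repression.

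Grow a fresh colony in YPD during the day, wash, and dilute into YP with 2% filter-sterilized raffinose to reach OD600 0.3 to 0.5 next morning at 30°C. If cutting is leaky, shorten the time in raffinose or use glycerol and lactate instead. Because resection is weak in G1, arrest with 15 µg/ml nocodazole and 1% DMSO for about 2.5 hours. Take time zero, add galactose to 2%, and collect 10 ml every 30 minutes into 0.1% sodium azide on ice before freezing the pellets.

Order one primer pair across the cut, one at an unbroken reference such as ADH1, and pairs spanning restriction sites roughly 0.7, 3 and 5 kb away. Resected DNA is single-stranded and escapes digestion, so compare digested with mock-digested samples and correct for the fraction cut. Avoid boiling or alkali during extraction, since denatured DNA looks resected.

Run a pilot at 0, 30, 60 and 120 minutes, including a glucose-grown control to confirm that time zero is intact. Also keep some culture in raffinose without galactose for the full four hours to check for uninduced cutting. Plating is a handy clone screen too, as a good donorless HO strain gives well under 1% survival on galactose.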